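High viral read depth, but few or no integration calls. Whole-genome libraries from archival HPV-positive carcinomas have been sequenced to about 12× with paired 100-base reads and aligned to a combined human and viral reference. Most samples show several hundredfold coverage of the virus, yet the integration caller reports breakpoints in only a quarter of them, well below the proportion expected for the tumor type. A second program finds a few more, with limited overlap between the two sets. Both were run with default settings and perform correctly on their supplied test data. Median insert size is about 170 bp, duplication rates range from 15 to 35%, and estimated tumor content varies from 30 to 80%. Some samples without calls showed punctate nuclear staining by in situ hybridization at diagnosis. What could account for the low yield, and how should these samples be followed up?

The likeliest cause is too few reads across each junction. Viral depth sums all episomal and tandem copies, whereas a junction may occur only once per tumor cell. A virus-only tandem array has just two host junctions however long it is, so it is easier to miss than an array alternating viral and host DNA, whose junctions are amplified. At 12× and 30 to 80% purity, a single-copy junction gets roughly two to five reads, fewer after duplicate removal and minimum anchor lengths. With 170 bp inserts, the mates also overlap, leaving few of the discordant pairs many callers rely on. True events therefore hover around default thresholds, which explains the poor agreement.

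Next come junctions in repetitive DNA, lost to mapping quality filters. Some tumors will also be truly episomal, although punctate staining favors integration.

Start by checking whether calls track with purity multiplied by deduplicated human depth. Then trim adapters, merge overlapping mates, realign with BWA-MEM, and extract viral reads with soft clips of at least 20 bases or human mates. Pool these with both callers' unfiltered output, accept two independent fragments as a candidate, and inspect each in IGV. Formalin-fixed libraries produce artifactual chimeras, particularly from abundant templates, so pursue single fragments only when they coincide with a copy number step.

Plot depth along the viral genome too, since those data are strong. A sharp drop across E1 or E2 supports integration and shows where to look, although even coverage cannot exclude integrated concatemers or integrants masked by episomes.

For unresolved samples, the best follow-up is HPV hybrid capture, starting with the punctate cases and including a few with confident calls as controls. Existing libraries will do if complexity is adequate, but remake the most duplicated ones from macrodissected tissue. Deeper whole-genome sequencing costs more for less gain. Confirm junctions by PCR and Sanger sequencing, with amplicons under about 120 bp.

If capture is uninformative, RNA capture can reveal virus-host fusion transcripts, and long reads can resolve repeats where frozen tissue exists. Report the remaining cases as "integration not detected" rather than episomal. Where you do map a site, avoid assigning every viral copy to it, since episomes or an undetected virus-only array may coexist with it.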